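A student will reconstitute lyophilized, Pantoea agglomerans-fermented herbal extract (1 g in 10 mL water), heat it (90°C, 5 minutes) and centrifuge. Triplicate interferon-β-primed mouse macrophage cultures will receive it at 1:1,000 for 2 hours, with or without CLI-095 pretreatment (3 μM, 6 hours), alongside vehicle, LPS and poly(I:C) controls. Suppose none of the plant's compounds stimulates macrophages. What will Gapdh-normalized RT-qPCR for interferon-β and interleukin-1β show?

Let's start with what goes into the powder. With the plant compounds inactive, we might expect baseline expression, but Pantoea agglomerans is Gram-negative. As it grows, it makes lipopolysaccharide (LPS) and sheds some into the broth, so the fermentation itself supplies a TLR4 agonist.

Where could we lose that LPS? Lyophilization preserves it, and water disperses it again. Five minutes at 90°C kills bacteria but leaves lipid A largely intact, and may release more from their membranes. Centrifugation removes cells and debris with some bound LPS, while small aggregates and vesicles stay in the supernatant.

Could dilution remove the effect? We start at 100 mg/mL and finish at 100 µg/mL of powder equivalent. Macrophages respond to roughly 0.1–1 ng/mL LPS, so we need only about one to ten parts per million of the powder to be recoverable LPS. A bacterial ferment probably exceeds that comfortably, even allowing for losses to the pellet and plastic.

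At the cell, TLR4 signals through MyD88 to induce Il1b and through TRIF and IRF3 to induce Ifnb1. Two hours suits both transcripts, and measuring RNA means we need no inflammasome processing. Could priming hide the response? Interferon-β can dampen Il1b induction, but is unlikely to abolish it, and the added protein cannot register in the PCR. Gapdh should move little over this interval.

We should therefore see both transcripts rise clearly above primed vehicle controls, much as with LPS. CLI-095 should bring both close to baseline, perhaps leaving some Il1b from bacterial lipoproteins acting through TLR2. It should also block the LPS control while sparing the poly(I:C) interferon response. That pattern would demonstrate TLR4 dependence without showing any herbal activity. To confirm the source, we would compare unfermented extract, a bacteria-only culture processed identically, and fermented extract after polymyxin B treatment or endotoxin removal.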